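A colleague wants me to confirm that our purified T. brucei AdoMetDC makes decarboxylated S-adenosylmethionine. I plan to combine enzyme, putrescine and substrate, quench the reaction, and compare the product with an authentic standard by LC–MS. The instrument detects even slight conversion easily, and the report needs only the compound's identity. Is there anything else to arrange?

If I were quantifying stimulation, I would first give the enzyme 2 h at 37°C with and without 4 mM putrescine. That reportedly brings out its full activity with putrescine, so skipping it can shortchange the ratio.

Here I only have to identify an easily detected compound. A slower reaction would make less of it without changing its mass, fragmentation or retention time. I will compare those with the standard and include an enzyme-free control to show where the product comes from. I'll mix everything and start right away.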